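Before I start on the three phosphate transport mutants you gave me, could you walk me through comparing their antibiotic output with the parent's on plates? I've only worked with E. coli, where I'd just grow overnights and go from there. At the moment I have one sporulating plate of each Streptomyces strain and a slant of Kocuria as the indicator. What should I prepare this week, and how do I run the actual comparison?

Spend this week making titred spore stocks, then compare the strains by agar plug assay. Streptomyces grows as clumps, so overnights and OD won't give the matched inocula you need.

1. Spread each strain on two or three SFM plates and grow at 30 °C for five to seven days, until well sporulated. Streak out the Kocuria and freeze a stock too.
2. Scrape the spores into about 5 mL of sterile water per plate, vortex, filter through sterile cotton wool and pellet. Resuspend in 1 mL of 20% glycerol and freeze in aliquots at −80 °C.
3. Thaw an aliquot, plate tenfold dilutions and count after three to four days. Titre every new prep, because inoculum density changes production.
4. Pour 25 mL production plates at low and high phosphate, since phosphate often represses antibiotic synthesis and could mask your phenotype. Use the lab's usual production medium, or try a defined agar with 0.5 and 5 mM.
5. Spread about 10³ CFU per plate, with at least three plates per strain and condition. Dense lawns can switch on the parent's production, probably through starvation, and could hide the effect of poor phosphate uptake. This may not hold for your strains, so also try 10⁴ and 10⁵ in the first run, and choose a density where all four grow reproducibly but the parent's zones stay small. Grow at 30 °C without selective antibiotics, which could inhibit the indicator.
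6. For each assay day, grow Kocuria in LB or TSB at 30 °C for about 24 hours. Dilute to an OD600 of about 0.1 and swab onto nutrient agar.
7. On days 3, 5 and 7, transfer 6 mm plugs from similarly covered areas onto the freshly swabbed plates. Include the parent, an uninoculated plug and a reference antibiotic disc on each.
8. Refrigerate for two hours to allow diffusion, incubate at 30 °C for 24 to 48 hours and measure zone diameters.

Count each production plate as one replicate, and repeat with independent spore preps. Similar zones can hide different concentrations, so compare extracts by LC-MS before calling a mutant unchanged. Record growth too, because transport mutants may simply grow poorly at low phosphate. Parallel cultures on cellophane let you measure dry weight. If a mutant won't sporulate well, use homogenised mycelium matched by wet weight for all four strains.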